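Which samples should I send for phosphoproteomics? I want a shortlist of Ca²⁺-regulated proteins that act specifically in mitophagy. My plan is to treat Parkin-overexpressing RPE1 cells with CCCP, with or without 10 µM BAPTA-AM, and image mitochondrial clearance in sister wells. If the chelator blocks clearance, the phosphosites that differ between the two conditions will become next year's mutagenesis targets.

**Best answer:** Send samples treated with 5 µM instead. In these cells, 10 µM BAPTA-AM markedly reduces general autophagic flux, which clearance needs, so your shortlist could reflect a general autophagy defect. At 5 µM, clearance is inhibited more weakly, with no detectable flux change. For any other dose, first compare lipidated LC3 with and without bafilomycin A1. Even the 5 µM effect might be off-target. Before committing to mutagenesis, seek independent support by silencing the mitochondrial Ca²⁺ uniporter and imaging clearance, with a flux control for the knockdown.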